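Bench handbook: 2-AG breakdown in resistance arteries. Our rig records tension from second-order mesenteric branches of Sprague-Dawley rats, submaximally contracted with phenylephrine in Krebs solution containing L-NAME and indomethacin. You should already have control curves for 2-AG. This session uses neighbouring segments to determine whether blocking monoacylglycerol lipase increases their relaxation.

A quick run with 1–10 µM inhibitor could report the drug's own relaxation as potentiation of 2-AG.

1. Use 300 nM JZL184 or 30 nM MAFP, because higher concentrations may lower tone.
2. Wait 40 minutes before adding 2-AG, because covalent inhibition builds even at these doses.
3. Before collecting curves, compare inhibitor alone with vehicle in contracted segments for one curve's duration, because the exact thresholds are uncertain.
4. If the inhibitor reduces tension, use less, because additional phenylephrine merely masks the problem.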